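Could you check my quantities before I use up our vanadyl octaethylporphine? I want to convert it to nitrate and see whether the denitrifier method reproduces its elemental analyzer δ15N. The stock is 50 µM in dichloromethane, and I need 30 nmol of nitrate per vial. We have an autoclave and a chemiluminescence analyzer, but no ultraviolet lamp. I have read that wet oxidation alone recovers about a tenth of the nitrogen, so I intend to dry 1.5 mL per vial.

Scaling up to cover a published yield is the usual approach, but that yield belongs to the recipe that produced it. Poor recovery of this compound probably reflects too little base. Strongly alkaline persulfate converts nearly all of it without irradiation, so your aliquot would give about 300 nmol, ten times your target.

Each molecule has four nitrogens, so you need 30/4 = 7.5 nmol of pigment, or 150 µL of stock. Dry this completely in combusted vials, alongside solvent blanks.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide in water to make 100 mL, giving 0.05 M and 0.5 M. Add 1 mL per vial, cap tightly, and autoclave at 120°C, starting with 55 minutes.

Calculate yield as (nitrate − blank)/30, with amounts in nanomoles. If it falls short, check the hydroxide before suspecting solubility. Aim for δ15N within 0.4‰ of your reference.

Support for skipping irradiation is limited to pure standards. For natural extracts, borrow a lamp until irradiated and untreated splits agree in yield and δ15N.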